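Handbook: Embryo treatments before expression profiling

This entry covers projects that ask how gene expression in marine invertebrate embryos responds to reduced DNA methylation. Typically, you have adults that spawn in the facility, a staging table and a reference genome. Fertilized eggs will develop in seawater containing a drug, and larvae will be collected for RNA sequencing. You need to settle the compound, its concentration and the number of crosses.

1. Confirm that your species has CpG methylation. Some animals encode DNMT1 without it, and this procedure does not apply to them.

2. Pilot several inhibitors together, with matched solvent controls. This step matters most, because cytidine analogs that work in mammalian cells transfer unreliably, even between related invertebrates. Decitabine can block cleavage, and 5-azacytidine can kill without demethylating. Include zebularine at 10, 25, 50 and 100 µM, which is the preferred analog in Owenia but is toxic in Nematostella. Also include the non-nucleoside GSK-3484862 at about 5 µM. It removes most methylation in Nematostella without visible harm, but still needs testing in annelids.

3. Score first cleavage, gastrulation, survival, size, gut, ciliary band, apical organ and chaetae where present. Count arrested or disorganized embryos separately from patterned but underdeveloped larvae, since the latter remain usable.

4. Measure methylation in at least three independent crosses, because defects do not demonstrate demethylation. Use shallow enzymatic methyl sequencing with conversion controls. Divide methylated CpG calls by all CpG calls, subtract each treated value from its paired control, and report absolute and relative loss.

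5. Take the lowest dose that reproducibly lowers methylation while preserving gastrulation and the body plan. The loss may be only a few percent, and insisting on half can select a toxic treatment.

6. Plan roughly 8(s/d)² + 2 crosses for 80% power, where d is the pilot loss and s is the standard deviation of paired differences. Small losses are otherwise easily missed.

7. Confirm global loss in the main experiment. Analogs cause scattered loss, so there may be no significant differentially methylated regions.

8. Check that responding loci were methylated in controls, since changes elsewhere suggest indirect or off-target effects. Quantify transposons too, separating intergenic copies from those that could reflect host transcription.

9. Obtain independent evidence, such as genetic disruption, before attributing changes to demethylation. An effective drug can still be toxic.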